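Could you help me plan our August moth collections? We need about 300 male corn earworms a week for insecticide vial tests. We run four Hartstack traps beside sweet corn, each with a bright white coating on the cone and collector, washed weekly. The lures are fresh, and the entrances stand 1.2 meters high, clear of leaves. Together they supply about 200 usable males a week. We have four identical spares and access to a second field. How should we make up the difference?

Most people would put out the spare traps, and that is the right move here.

With bare gray wire, I would first wrap the traps in white cheesecloth, because males seem to use brightness against foliage as well as pheromone to find them. Your cones and collectors are already white, clean and in plain view, so there is no dullness to correct.

Divide your target by the yield per trap. Each supplies about 50 usable males a week, so 300 requires six traps. Set out all eight, since flights fluctuate and the second field may be less productive.

Space the spares widely along that field's edge so they compete as little as possible. Match your present height, center a fresh lure in each entrance, and keep leaves away. Empty the collectors early each morning and carry the moths back in the shade.

After a week, total the usable males from each field. If you are still short, move the poorest traps to unused edges of the better field.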